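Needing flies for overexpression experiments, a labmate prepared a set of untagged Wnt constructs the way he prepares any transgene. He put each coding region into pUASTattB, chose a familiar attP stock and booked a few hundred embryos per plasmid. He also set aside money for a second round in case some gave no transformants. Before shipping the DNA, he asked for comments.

That reserve is better spent now on recloning into a UAS cassette flanked by gypsy insulators. With his current vector, Wg, Wnt2, Wnt4, Wnt6 and Wnt10 can be fatal without a driver, most likely from leaky hsp70 transcription. A second round may then fail too, even run colder or with less DNA, whereas insulation can permit recovery. Failure is not universal, as some labs get active Wg lines his way. He should follow each batch to adulthood beside an innocuous control, and treat construct-specific larval or pupal death as grounds for redesign.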